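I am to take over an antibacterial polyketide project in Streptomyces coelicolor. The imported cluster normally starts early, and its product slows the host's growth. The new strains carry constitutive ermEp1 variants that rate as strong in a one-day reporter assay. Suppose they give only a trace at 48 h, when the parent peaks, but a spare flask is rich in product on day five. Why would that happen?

My reporter value describes one moment, so it tells me neither when production begins nor how long it lasts. A similar swap delayed and prolonged production in a few pamamycin-producing Streptomyces albus clones. That makes a timing shift plausible in my host, though one spare flask doesn't establish it.

Even in S. albus the reason is unknown. The promoters might fire late, or RNA might appear promptly while translation or precursor supply holds the product back. Picking producers of a self-inhibiting compound might also favor late starters.

I need curves before I reject anything. I'll start the parent and three new strains in triplicate from matched inocula, then measure product and biomass at 18 h and at every 12 h mark from zero to day five. Onset lies between the last blank sample and the first positive one. If the explanation affects our next design, I'll also measure RNA from the cluster's operons around that interval.

If the shift is real, I'll first try giving each strain its own harvest time, running on any culture that is still gaining.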